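Twenty minutes without calcium draws no detectable ATP through the channel CALHM6, even in immune cells loaded with it. The channel probably sits inside the cell until activation brings it to the surface. Stimulate the cells for three hours, and release that depends on it appears. So abundance tells you little about whether a protein is in position.

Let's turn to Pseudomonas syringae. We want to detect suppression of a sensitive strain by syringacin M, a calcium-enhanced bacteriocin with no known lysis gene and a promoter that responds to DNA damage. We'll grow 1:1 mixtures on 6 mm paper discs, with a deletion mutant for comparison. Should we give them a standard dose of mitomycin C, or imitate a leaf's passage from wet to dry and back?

The first option increases supply inside one cell, when the target is in another. If there's a barrier between them, supply may count for nothing. The channel must reach the surface, and the bacteriocin must get beyond it. Your impressive transcript level would be as misleading as those well-stocked immune cells. Indeed, neither mitomycin C nor UV-B yields suppression, probably because the protein stays put, and you'd report a false negative.

Take the second option. You couldn't deduce this from the channel, but drying frees syringacin M, probably as producers die. You therefore need an established population beforehand and a recovery afterwards. Allow 16 hours at 28°C on King's B with a 1 mM calcium overlay. Dry the discs for four hours in a chamber containing saturated magnesium chloride, keeping undried controls. Without rinsing, lay them on fresh plates, and at 48 hours from spotting compare sensitive counts between the producer and mutant mixtures.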